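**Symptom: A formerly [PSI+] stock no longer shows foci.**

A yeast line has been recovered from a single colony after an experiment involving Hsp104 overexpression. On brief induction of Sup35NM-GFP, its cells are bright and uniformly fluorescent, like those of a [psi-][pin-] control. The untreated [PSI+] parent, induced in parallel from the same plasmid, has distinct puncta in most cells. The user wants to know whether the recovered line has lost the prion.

**Likely cause:** The line has become [psi-]. Excess Hsp104 is a well-established way of curing [PSI+].

**Why the images can be trusted:** False negatives are a concern when Sup35NM is tagged with mCherry. That fusion leaves most [PSI+] cells looking uniform, probably because soluble cleavage products continue to emit light. A negative is also uninterpretable with any tag if the positive control lacks foci. Here the tag is GFP, and the identical construct displays the parent's aggregates. Neither concern applies, so standard scoring is appropriate.

**Action:**

1. Work from the existing images if they contain enough cells to count. If more are needed, induce the recovered line and both controls together, for example with 50 µM copper sulfate. Stop at the earliest time that gives clear puncta in the parent.
2. Determine the percentage of fluorescent cells containing puncta in each culture, applying the same criteria throughout.
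3. List cells with rings or rods separately. Such structures suggest that the reporter is forming new aggregates in a [psi-][PIN+] background, and they do not show that the original prion survived.
4. Record the line as [psi-] when its percentage is close to that of the negative control and far below that of the parent.
5. Complete the normal independent check by semi-denaturing agarose electrophoresis. SDS-resistant Sup35 should be present in the parent and absent from the recovered line. Alternatively, if the strains carry a suitable nonsense marker, compare suppression before and after three passages on 4 mM guanidine hydrochloride. The parent should lose suppression, whereas a cured line should lack it from the start.

**Resolution:** Update the stock record and keep using the present plasmid. If the next experiment requires [PSI+], return to the untreated parent. Do not extend induction in the hope of recovering puncta, since prolonged overexpression can generate new aggregates.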